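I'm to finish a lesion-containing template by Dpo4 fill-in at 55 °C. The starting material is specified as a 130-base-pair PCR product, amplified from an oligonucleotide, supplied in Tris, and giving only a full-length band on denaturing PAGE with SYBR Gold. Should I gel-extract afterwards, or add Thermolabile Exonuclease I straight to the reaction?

The second route leaves a working enzyme in the tube through another incubation, and unfinished chemistry can create new contaminants. Dpo4 stays active at 37 °C, where it can extend weakly paired primers into dimers that the exonuclease can't remove.

But that needs an appreciable supply of primers. A sensitive denaturing gel showing only full-length product meets the condition for direct digestion. There is also no plasmid to remove, so gel extraction would cost time and material for little gain.

I'll digest directly, adding 0.5 µl per 100 µl of cooled reaction for 4 minutes at 37 °C. Then I'll hold it on ice while the block reaches 80 °C, heat for 1 minute, and column-purify with two washes.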